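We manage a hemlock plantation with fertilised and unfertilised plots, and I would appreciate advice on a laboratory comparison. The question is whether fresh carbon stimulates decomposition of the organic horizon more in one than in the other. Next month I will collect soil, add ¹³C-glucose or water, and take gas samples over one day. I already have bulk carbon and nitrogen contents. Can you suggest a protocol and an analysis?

The unlabelled CO₂ in your vials will arise when microbes respire soil carbon, so it reflects their choice of fuel as well as how much material they break down. Given glucose, they can burn less soil carbon while freeing several times as much organic nitrogen. Gas data alone could therefore misjudge both the sign of the response and the ranking of your plots. Much of the freed ammonium is promptly taken up, so measure its production by how quickly it dilutes a ¹⁵N label.

For each plot, set up water controls and several glucose levels from around 20 to 1,300 mg/kg. Every replicate needs four jars at matched moisture. Use one to measure CO₂ and ¹³C at 4 and 24 hours. Into the other three, also blend about 3 mg N/kg of 99 atom% ¹⁵NH₄Cl, keeping it small so that the tracer does not act as fertiliser.

Sacrifice these at 0, 4 and 24 hours, or earlier if a practice run at the highest level exhausts the ammonium. Shake 10 g of soil for one hour in 50 mL of 1 M KCl. Filter, add MgO, collect the ammonia on acid traps for about three days, and analyse its amount and enrichment.

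Let A be atom% ¹³C, M ammonium-N per soil mass, E its ¹⁵N atom% excess and t elapsed time.

Native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

For constant M, substitute (M/t) × ln(E₀/Eₜ). The calculation requires stable rates and no return of assimilated ¹⁵N, so stay within a day and see whether the intervals agree.

Subtract each plot's own control and read the two responses side by side. A shared direction supports faster or slower decomposition. Suppressed respiration with enhanced mineralisation indicates decoupling and cannot establish a slowdown. It hints at faster breakdown, although microbial turnover or selective use of nitrogen-rich material could contribute.

Recent fertiliser may weaken or remove the nitrogen response. Evidence for that is sparse, so record application dates and compare your plots directly. Neither measurement shows which will store more carbon over years.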